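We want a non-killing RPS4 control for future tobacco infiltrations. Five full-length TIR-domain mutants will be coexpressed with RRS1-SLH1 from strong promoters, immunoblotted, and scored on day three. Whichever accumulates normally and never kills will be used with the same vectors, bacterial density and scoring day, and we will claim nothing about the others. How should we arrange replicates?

The obvious fear is picking an unstable protein, but the blots cover that.

What catches my eye is comparing variants at high expression, where surplus can erase differences. A fluorescent reporter meant to be destroyed unless an RNA protects it glows regardless when overproduced, probably by outrunning disposal. Full-length RPS4 pairs can similarly conceal defects, for unsettled reasons, which is why classifying alleles also requires the TIR fragment alone.

But concealment misleads only if I interpret killing as normal function. I just need a construct that stays silent under these exact conditions. A damaged mutant that still kills is useless to me, whatever its fragment does.

So I'll replicate the full-length assay as planned. I'll put all five mutants and wild type on each of six leaves, rotate their positions, and repeat on three separate days. I'll keep one that accumulates normally and leaves every patch alive.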